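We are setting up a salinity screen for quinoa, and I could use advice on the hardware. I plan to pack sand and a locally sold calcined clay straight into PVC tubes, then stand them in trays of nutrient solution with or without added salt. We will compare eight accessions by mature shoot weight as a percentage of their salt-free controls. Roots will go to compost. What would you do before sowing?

I would line all the tubes with polyethylene. Soybean drawing water upward through sand and calcined clay is mysteriously stunted and shallow-rooted in bare PVC, yet matures in good health when sleeved. Quinoa might be unaffected, but if your salt-free plants were held back, every tolerance percentage would rest on a faulty baseline.

1. Place the tubing inside each pipe before packing, and leave its foot open to the solution.
2. Raise quinoa to maturity in the local clay without added salt. Seeing it wick is not enough. With soybean in this arrangement, Turface moves water well but plants get dead leaf spots and frequently die. A mix of 60% granitic sand and 40% Safe-T-Sorb by volume works for soybean and is a sensible alternative to test.
3. If sleeves seem burdensome, compare about five lined and five unlined columns first. Randomize their positions, and give identical fertilizer and ample salt-free water. Check mature shoot weight, root depth and foliage.

Without a clear showing that bare tubes do equally well, sow the screen in lined ones.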